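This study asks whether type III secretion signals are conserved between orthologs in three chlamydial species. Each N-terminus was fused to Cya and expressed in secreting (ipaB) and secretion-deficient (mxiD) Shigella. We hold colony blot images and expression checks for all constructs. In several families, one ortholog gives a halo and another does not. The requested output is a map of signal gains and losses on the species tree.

Retest in liquid culture every fusion lacking an ipaB-only halo before mapping any gain or loss. An expressed fusion can be secreted without forming a halo, and each such miss could become a false evolutionary event. Among candidates rich in true substrates, plates may miss roughly a third of detectable signals. That estimate has limited support, and our retests will show whether it applies here.

1. We will accept halos confined to ipaB as signals. All other constructs proceed, including those from families with no halos at all.
2. We will separate exponential cultures of both strains into pellet and supernatant, concentrate the supernatant about 25-fold relative to the pellet, and immunoblot both for Cya.
3. We will reprobe for every construct. Retention of cAMP receptor protein in the pellet excludes lysis, and IpaD in the ipaB supernatant confirms working secretion.
4. We will compute the secreted fraction as (S/c)/(S/c + P). S and P are unsaturated supernatant and pellet intensities, and c is the culture volume represented in the supernatant lane divided by that in the pellet lane. This keeps an ortholog from appearing to gain a signal merely because it is abundant. With no validated cutoff, we will compare against known secreted and non-secreted fusions run alongside.
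5. We will score a clear share released only in ipaB as "signal". An expressed fusion absent from the supernatant, or present as a trace despite very high expression, is "no signal". Failed expression, failed controls or mxiD release will be coded as missing data.
6. We will recheck the start codons of negatives against their orthologs, and estimate false positives using fusions from cytosolic proteins.
7. We will then map the calls, noting the assay behind each.

Apparent losses remain provisional because a fusion can present a real signal poorly. The map will describe recognition by Shigella, and host delivery will require separate evidence.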